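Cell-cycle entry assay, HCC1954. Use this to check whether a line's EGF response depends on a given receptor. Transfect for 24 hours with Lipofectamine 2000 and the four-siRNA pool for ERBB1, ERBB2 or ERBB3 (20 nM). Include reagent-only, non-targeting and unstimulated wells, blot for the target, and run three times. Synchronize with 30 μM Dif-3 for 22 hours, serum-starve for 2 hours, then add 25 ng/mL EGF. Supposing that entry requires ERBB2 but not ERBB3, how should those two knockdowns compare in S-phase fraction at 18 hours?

If I imagine getting the wrong answer with clean controls, the first unseen step is silencing of a related receptor, since a blot for the target says nothing about its relatives. To erase the expected difference, the ERBB3 pool would have to deplete ERBB2 substantially. That generally takes a near-perfect match over about 19 nucleotides. These receptors are much less alike in RNA sequence than their conserved protein domains suggest, and pools are normally designed to avoid such matches. At about 5 nM per duplex, I think this is unlikely, and probing the same lysates for all three receptors would show it.

I could also see a convincing knockdown that leaves enough protein to work, because HCC1954 has amplified ERBB2. However, EGF arrives 48 hours after transfection begins and the readout is at 66 hours, a good window for depletion. Residual receptor would more probably narrow the gap than abolish it.

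Finally, the line's activating PIK3CA mutation could sustain entry without EGF. The unstimulated wells would expose that, and the supposition that entry requires ERBB2 already excludes a complete bypass.

I therefore expect a clearly lower S-phase fraction at 18 hours after ERBB2 knockdown than after ERBB3 knockdown. ERBB2-depleted cells should remain largely in G1, with an S-phase fraction near or below the unstimulated level, while ERBB3-depleted cells should enter S phase about as well as the EGF-treated non-targeting control.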